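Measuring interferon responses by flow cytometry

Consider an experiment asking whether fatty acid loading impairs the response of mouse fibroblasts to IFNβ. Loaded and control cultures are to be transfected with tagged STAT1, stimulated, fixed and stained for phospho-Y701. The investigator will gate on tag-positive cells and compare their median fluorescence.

This gate selects cells with extra STAT1, which can be phosphorylated without added interferon, even when IFNAR1 is absent. A cytometer would count that background too, potentially obscuring an impaired response. The effect is documented only by unquantified blots in one fibroblast setting, and some cells report properly through constructs.

Where possible, stain untransfected cultures for endogenous phospho-Y701 and total STAT1, with and without IFNβ. Use the tag-positive gate only after signaling-competent cells within it show low resting fluorescence and a distinct shift on stimulation.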